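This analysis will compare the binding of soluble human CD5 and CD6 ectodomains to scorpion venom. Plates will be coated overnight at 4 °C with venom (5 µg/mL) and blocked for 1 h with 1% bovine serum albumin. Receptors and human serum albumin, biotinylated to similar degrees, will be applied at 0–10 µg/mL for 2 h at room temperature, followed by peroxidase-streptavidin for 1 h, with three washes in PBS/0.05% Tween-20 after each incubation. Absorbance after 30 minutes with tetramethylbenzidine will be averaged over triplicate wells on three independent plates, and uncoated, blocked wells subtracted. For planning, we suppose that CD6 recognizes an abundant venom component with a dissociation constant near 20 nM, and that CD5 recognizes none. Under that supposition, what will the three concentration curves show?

I'll start by putting the concentrations on the same scale. Taking the glycosylated CD6 ectodomain as roughly 80 kDa, 10 µg/mL is about 125 nM, and 20 nM is about 1.6 µg/mL. The titration therefore spans the dissociation constant and reaches roughly 85% occupancy at equilibrium, enough to show a bend towards a plateau.

My main concern is whether bound CD6 survives the washes and the hour in peroxidase-streptavidin. With an assumed association rate of 10⁴ to 10⁵ per molar per second, an isolated complex would have a half-life of roughly an hour down to six minutes, so losses could be substantial. However, an abundant coated ligand favours rebinding, and streptavidin conjugates can bridge neighbouring biotinylated receptors and hold them multivalently. To erase the curve, dissociation would have to leave too little enzyme to detect after 30 minutes of amplification. At this affinity, I think reduced amplitude and a shifted midpoint are much likelier than a blank plate.

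I also wonder whether cationic venom peptides could hold proteins nonspecifically, since subtracting uncoated wells would not correct for that. But this binding would have to rival a nanomolar interaction despite albumin blocking, physiological salt and Tween washes. That seems unlikely, and the similarly biotinylated human albumin gives me a reasonable check on it.

I therefore expect CD6 to give a clear, concentration-dependent rise that begins to level off towards 10 µg/mL, with a half-maximal signal roughly in the low µg/mL range. CD5 and human serum albumin should stay close to zero and to each other, perhaps drifting slightly upwards at the highest concentrations. The assay should distinguish the receptors as planned, although I would report the CD6 midpoint as an apparent half-maximal concentration, since washing and detection disturb the equilibrium.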